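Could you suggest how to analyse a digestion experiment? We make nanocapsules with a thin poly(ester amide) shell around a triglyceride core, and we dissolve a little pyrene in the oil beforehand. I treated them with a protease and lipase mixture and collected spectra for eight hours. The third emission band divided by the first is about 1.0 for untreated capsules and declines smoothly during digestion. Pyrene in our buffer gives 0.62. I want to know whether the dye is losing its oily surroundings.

You can read this decline in the ordinary way. The ratio rises on degradation when pyrene is tethered to poly(ester amide) chain ends and starts out water-like, near 0.6. Your dye is dissolved in oil and starts near 1.0, so that concern does not apply. Plot I_III/I_I against time at constant temperature, mark the buffer value, and include capsules without enzymes. A fall confined to the digested sample shows that pyrene is entering more polar surroundings. Digestion products may still hold some dye, so the curve need not reach the buffer value.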